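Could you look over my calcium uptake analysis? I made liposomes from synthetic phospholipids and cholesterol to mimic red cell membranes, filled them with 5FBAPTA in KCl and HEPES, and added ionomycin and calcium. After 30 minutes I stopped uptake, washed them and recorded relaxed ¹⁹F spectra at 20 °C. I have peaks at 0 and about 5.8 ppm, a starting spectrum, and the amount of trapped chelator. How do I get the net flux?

Integrate your two peaks and take the bound fraction as f = B/(F + B), where F is the area at 0 ppm and B is the area at 5.8 ppm. No correction is needed.

That calculation falls short in red cells. There, roughly a third of the chelated calcium appears to sit in a complex with protein, probably hemoglobin, whose signal near 7.3 ppm disappears into the baseline at 20 °C. Such samples need washing, lysis and recording at 37 °C, so that the extra area can be counted as bound. Your liposomes enclose only chelator, salt and buffer, so there is no protein to form that complex.

Carry on with the spectra you have. Multiply f by the trapped chelator per liter of suspension to obtain chelated calcium. Do the same for the starting sample, subtract that value, and divide by 0.5 hours. This gives net flux per liter of suspension. Run liposomes without ionomycin alongside to see how much of the entry is background leak.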